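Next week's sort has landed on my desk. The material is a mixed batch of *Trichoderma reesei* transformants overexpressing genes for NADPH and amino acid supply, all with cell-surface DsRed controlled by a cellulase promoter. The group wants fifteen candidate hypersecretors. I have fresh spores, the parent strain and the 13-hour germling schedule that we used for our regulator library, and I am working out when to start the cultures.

That schedule suits regulators, but extra precursors probably help only once secretion is demanding. Sorting early could miss my best clones.

I'll start both cultures four days ahead, allowing one day on glucose and three on cellulose. On the sorting morning I'll digest the hyphae to protoplasts, which keep enough DsRed even without walls. After filtering, I'll collect about forty-five from above the parent's range into medium with 1 M sorbitol, expecting a third to recover. Three days is only a starting point, and I'll need enzyme assays to confirm any gain.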